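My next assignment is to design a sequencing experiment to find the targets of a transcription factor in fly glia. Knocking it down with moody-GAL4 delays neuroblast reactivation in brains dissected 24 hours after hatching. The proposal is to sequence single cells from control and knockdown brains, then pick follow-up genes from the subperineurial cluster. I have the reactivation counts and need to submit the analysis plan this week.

Most people would go straight to ranking genes in the subperineurial cluster, but I could be searching the wrong cells. At this age, moody-GAL4 reaches close to half of the brain's neuropil glia alongside most subperineurial glia. The relevant targets could lie in either population or both.

Before booking the run, I'll image a moody-driven nuclear reporter with Repo in identically reared brains, assign subtypes by position, and calculate the share of each that is labeled. Every substantially labeled subtype stays in my target search unless a more selective knockdown rules it out.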